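Find no homogentisate in a brown bacterial culture, and you might decide that the pigment comes from some other precursor. You could well be wrong. That compound can peak with the first tinge of colour and then disappear, probably oxidised, while the flask keeps darkening.

Or take natural killer cells in mixed cultures short of oxygen. Their granule release is depressed on day three, but matches controls after a week. In both cases, the informative moment passes before you sample.

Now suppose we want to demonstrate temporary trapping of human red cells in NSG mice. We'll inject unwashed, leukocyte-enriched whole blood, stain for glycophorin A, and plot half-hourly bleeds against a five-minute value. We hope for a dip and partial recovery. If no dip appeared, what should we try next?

Ask when we started watching, because a change completed before the first observation cannot appear on a graph. Our fall in circulating cells is like that precursor peak or that early suppression. Miss it, and we might wrongly reject trapping. Worse, we would have named the low point 100%.

In these mice, human cells are indeed partly sequestered by five minutes. With this product, you should expect normalized red cells to rise above 100% over two to four hours, apparently as trapped cells re-emerge. So go earlier, with tightly spaced bleeds from one minute. Put about 20 µl of washed fluorescent mouse red cells in the dose, and divide each human-to-tracer ratio by the one in the syringe. That should bring the dip into view.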